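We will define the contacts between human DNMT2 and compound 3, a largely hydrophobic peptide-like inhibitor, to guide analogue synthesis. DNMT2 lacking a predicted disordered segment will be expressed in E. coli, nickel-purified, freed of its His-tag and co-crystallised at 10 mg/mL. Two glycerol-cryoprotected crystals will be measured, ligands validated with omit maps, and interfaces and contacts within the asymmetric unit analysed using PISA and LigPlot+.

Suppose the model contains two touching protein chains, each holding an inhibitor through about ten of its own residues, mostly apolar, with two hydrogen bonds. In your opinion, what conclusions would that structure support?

Two touching chains raise the question of whether you are seeing a dimer or just packing. At 10 mg/mL, DNMT2 is roughly 0.25 mM, and it is far more concentrated in the crystal, where every molecule must touch others. Two chains in the asymmetric unit therefore say little about the solution state. PISA can assess plausibility, but a weak or inhibitor-induced dimer is also possible. For this uncertainty to derail your chemistry, the pose would have to depend heavily on the partner chain. Here each inhibitor is held by about ten residues of its own chain, which suggests a largely self-contained pocket.

A related gap is that analysing only the asymmetric unit omits symmetry mates. A hydrophobic ligand face that looks solvent-exposed could actually lie against a neighbour, and the largest protein interface need not be between the two chains you happened to model. Generate the symmetry mates before choosing positions to extend. If both copies adopt the same pose in different lattice surroundings, serious distortion by packing is unlikely.

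I think the structure would support one inhibitor bound per chain in a defined pocket, recognised mainly through hydrophobic packing, with two probable hydrogen bonds helping to orient it. That is a sound basis for analogues that preserve those bonds, improve the apolar fit and carry solubilising groups at exposed positions. It would not rank the contacts energetically or establish the inhibition mechanism. Nor would it settle whether DNMT2 dimerises in solution. If you want to make that claim, compare the protein with and without compound 3 by SEC-MALS or analytical ultracentrifugation, ideally including the full-length enzyme. Analogue synthesis need not wait for that result.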